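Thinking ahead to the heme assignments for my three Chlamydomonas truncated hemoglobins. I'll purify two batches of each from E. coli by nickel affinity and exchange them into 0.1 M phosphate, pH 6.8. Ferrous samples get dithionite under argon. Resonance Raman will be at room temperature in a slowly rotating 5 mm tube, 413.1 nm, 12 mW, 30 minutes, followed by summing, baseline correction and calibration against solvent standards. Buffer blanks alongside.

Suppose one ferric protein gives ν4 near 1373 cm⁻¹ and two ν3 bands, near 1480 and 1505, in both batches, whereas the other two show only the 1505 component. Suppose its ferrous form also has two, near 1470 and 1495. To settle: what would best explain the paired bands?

I start from what ν3 senses, which is porphyrin core size and hence spin and coordination. With ν4 at 1373 cm⁻¹, 1480 fits six-coordinate high-spin ferric heme, probably water-bound, and 1505 fits six-coordinate low-spin. After reduction, 1470 fits five-coordinate high-spin and 1495 six-coordinate low-spin.

Could thirty minutes of illumination create the second species? Photoreduction sufficient to give a distinct ν3 should also give ν4 intensity near 1355–1360, and the ferric pair doesn't match the ferrous positions, so I doubt it.

Imidazole left from nickel purification could give low-spin heme in both batches, even without an internal sixth ligand. However, it generally binds ferrous globins much more weakly. If traces surviving buffer exchange were responsible, I'd expect essentially only 1470 after reduction, so the 1495 band argues against that.

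My best explanation is therefore partial, reversible coordination by a distal protein residue. When bound, it gives the low-spin bands in both oxidation states. When released, it leaves water on the ferric iron and a vacant site on the ferrous iron. The other two ferric proteins are predominantly low-spin at pH 6.8. A distal lysine or tyrosine is plausible, but I'd need pH titration and mutagenesis to name the ligand.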